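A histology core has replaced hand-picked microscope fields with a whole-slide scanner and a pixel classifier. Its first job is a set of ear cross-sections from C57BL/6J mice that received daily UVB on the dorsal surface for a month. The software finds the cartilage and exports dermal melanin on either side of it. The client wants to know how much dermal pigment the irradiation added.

**1. Can the ventral dermis supply the baseline?**

No. With repeated UVB in this strain, dermal melanin on the shaded side drops below normal, while the sum of both sides stays near normal. However accurate the scanner, dorsal minus ventral counts that drop as extra gain. With matching baselines and a constant sum, it doubles the answer.

**2. What should the core do instead?**

It should request ears from matched, sham-irradiated mice, stain both groups together, and use one classifier throughout. It should export dermal melanin area per millimeter of ear length, excluding epidermis, and average by mouse. It then divides the treated mean by the sham mean for the dorsal side, the ventral side and their sum, giving confidence intervals. Without shams, it can report only asymmetry.

**3. Which result would show added dermal pigment overall?**

Only an increased sum would. Opposite changes with a steady sum show altered distribution, without proving that pigment moved. The ventral decline is documented by just one laboratory, so the core should check it against these shams.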